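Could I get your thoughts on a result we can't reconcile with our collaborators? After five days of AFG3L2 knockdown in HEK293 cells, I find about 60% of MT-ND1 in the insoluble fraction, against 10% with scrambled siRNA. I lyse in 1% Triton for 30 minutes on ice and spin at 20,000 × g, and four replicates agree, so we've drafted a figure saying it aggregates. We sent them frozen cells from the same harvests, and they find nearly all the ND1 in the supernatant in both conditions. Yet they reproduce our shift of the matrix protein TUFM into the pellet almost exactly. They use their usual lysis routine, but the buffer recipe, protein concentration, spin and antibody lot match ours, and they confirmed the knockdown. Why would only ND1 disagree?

I suspect ND1 is becoming harder to extract, and their routine extracts it more thoroughly, most likely by sonication. A membrane protein can pellet after mild detergent alone yet be released by sonication, while aggregated matrix proteins stay insoluble. ND1 is buried in the inner membrane, so it pellets whenever that membrane is incompletely dissolved, and AFG3L2 loss alters cristae in ways that could make cold Triton less effective. Resistant TUFM aggregates would pellet equally in both labs.

Ask whether they sonicate before spinning, and about mixing, time and temperature. The other candidates are freezing, if you lysed fresh cells and they used frozen ones, and heating. Boiling can make ND1 vanish from a blot, so if they boil their pellets to dissolve them, the remaining signal would look entirely soluble. Check whether their supernatant and pellet add up to the input.

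Then lyse one frozen harvest of each condition your way and split it. Sonicate one half in the Triton buffer, starting with eight 5-second pulses on ice, and spin both identically. Run their routine alongside, and re-extract a spare unsonicated pellet with 1% dodecyl maltoside. Load equal cell equivalents of input, supernatant and pellet, all warmed in SDS buffer at 37°C. Probe for ND1, TUFM and unrelated inner membrane proteins such as ANT or SDHC. Reprobing your existing blots for those is the quickest first look.

If the membrane controls pellet with ND1 and are released with it while TUFM stays behind, incomplete extraction is likely. If ND1 stays insoluble after sonication while the controls dissolve, aggregation is much more convincing. Resisting maltoside alone isn't enough, as it is also mild. Sonication can also disperse loose aggregates, so if only that releases it, call it detergent-insoluble but sonication-sensitive and try flotation in a density gradient, where membrane-associated ND1 should rise and aggregates remain dense.

I'd hold the ND1 aggregation claim for now. Your replicates support reduced extractability in cold Triton, while the TUFM shift has held up in two labs and can stay in the figure.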